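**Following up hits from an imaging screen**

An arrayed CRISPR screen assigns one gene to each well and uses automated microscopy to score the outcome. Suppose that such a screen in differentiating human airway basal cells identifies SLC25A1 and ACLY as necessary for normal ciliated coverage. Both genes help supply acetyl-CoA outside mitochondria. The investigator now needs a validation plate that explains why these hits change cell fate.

Two hits in one pathway do not establish that its product can be supplied from elsewhere. ACSS2 generates acetyl-CoA from acetate and increases the cellular total, yet this bypass tends to aggravate the ciliation defect of SLC25A1-deficient airway cells.

The plate should therefore center on citrate replacement. Introduce SLC13A5 into the SLC25A1-deficient cells, which otherwise have little of this uptake transporter. Compare wells with and without citrate, and verify intracellular accumulation. The combination should restore some of the lost ciliation. Include editing-resistant wild-type and transport-dead SLC25A1, equally expressed, to test the requirement for export.

Success is judged by FOXJ1 promoter accessibility and H3K27 acetylation about two days after airlift, and by ciliated coverage about three weeks after it.

Reserve separate wells for ACSS2 and acetate, singly and together, in edited and control cells, accounting for acetate already in the medium. These wells matter because the likely explanation, functionally distinct acetyl-CoA pools, is unproven, and excess enzyme may itself do damage. Other cell types can use acetate to restore histone acetylation, so each needs its own test.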